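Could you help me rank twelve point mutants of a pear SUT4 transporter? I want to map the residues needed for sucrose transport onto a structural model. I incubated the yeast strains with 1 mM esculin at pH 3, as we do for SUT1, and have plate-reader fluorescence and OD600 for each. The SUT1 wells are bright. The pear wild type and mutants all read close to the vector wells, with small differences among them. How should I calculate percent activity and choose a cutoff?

Hold off on the ranking, because percent activity divides by the wild type's signal above background, and yours is about zero. You would be mapping noise.

Your wild type may nevertheless work. SUT4 transporters have low affinity, and 1 mM esculin can leave a functional one looking exactly like vector. From v/Vmax = S/(Km + S), a Km of, say, 8 mM gives 11% of maximum at 1 mM substrate and 50% at 8 mM. Bright wells from high-affinity SUT1 do not show that the conditions suit your protein. Here is my plan.

1. Take only wild type and vector, and test both at 8 mM esculin, with 4, 2 and 1 mM alongside. Watch for precipitate. Each concentration needs its own vector wells, since background may climb.
2. Switch to 25 mM citrate at pH 5, without added calcium. The acidity that favours SUT1 may weaken SUT4 uptake.
3. Suspend each pellet in 200 µL and shake for an hour at 30 °C. Spin for five minutes at 1,300 × g, then give two 200 µL buffer washes.
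4. Read at 367 nm excitation and 454 nm emission, and divide by OD600. Keep a concentration that repeatedly distinguishes wild type from vector, and refine the pH there.
5. Include 20 mM sucrose, glucose or sorbitol in separate uptake reactions. At 8 mM esculin, sucrose might remove up to about half the uptake, while the others should do little.
6. Once the wild type passes, rerun the mutants and calculate 100 × (mutant − vector)/(wild type − vector). Base your cutoff on replicate scatter, and check that weak mutants reach the plasma membrane.

I am borrowing 8 mM and pH 5 from potato SUT4. The support is slim and other labs report mixed success, so verify them for pear. If the wild type stays flat, move to radiolabelled sucrose before drawing conclusions about any residue.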